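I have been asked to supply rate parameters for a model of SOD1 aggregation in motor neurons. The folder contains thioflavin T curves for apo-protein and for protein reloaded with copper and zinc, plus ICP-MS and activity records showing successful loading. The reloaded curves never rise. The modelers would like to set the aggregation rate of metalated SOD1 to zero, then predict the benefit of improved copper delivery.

The usual approach is to accept metal content and activity as proof that only the metals differ, but neither detects copper-catalyzed cysteine oxidation. Reloaded SOD1 can pass both and stay inert where cell-metalated protein aggregates. A zero could build a preparation artifact into every prediction, so I most need a thiol count and protein that was never reloaded.

1. I will obtain as-isolated protein and measure its metals, expecting that copper may be low.

2. I will label as-isolated, apo and reloaded samples at 0.5 mg/ml with 3 mM freshly dissolved 5 kDa maleimide-PEG in 1% SDS, at pH 7 and 37 °C for three hours. Each tagged cysteine raises the band on SDS-PAGE. Buried residues may label incompletely, so the as-isolated lane is my reference. A variant lacking free cysteines is my negative control.

3. If labeling has dropped, I will check intact masses for gains of 32 or 48 Da. I will also reduce, remove the reductant and relabel to see whether the loss is permanent.

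4. I will shake the preparations with a Teflon bead at 37 °C where as-isolated SOD1 aggregates, using pH 3 with 1 M guanidine or pH 7 with 0.1 M TCEP. The run must outlast the typical lag of 10 to 35 hours. I will include reloaded protein stripped a second time.

5. If its thiols are intact and stripping brings aggregation back, I can assign the inhibition to metals. Otherwise, my parameters will come from as-isolated and apo-protein, with occupancy stated.

Metals probably do protect. Oxidation is only correlated with the block, and the extra copper in reloaded protein could also matter. For now, I will tell the modelers that this preparation showed no fluorescence increase during the run, and that we have not separated metal binding from modification during reloading.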